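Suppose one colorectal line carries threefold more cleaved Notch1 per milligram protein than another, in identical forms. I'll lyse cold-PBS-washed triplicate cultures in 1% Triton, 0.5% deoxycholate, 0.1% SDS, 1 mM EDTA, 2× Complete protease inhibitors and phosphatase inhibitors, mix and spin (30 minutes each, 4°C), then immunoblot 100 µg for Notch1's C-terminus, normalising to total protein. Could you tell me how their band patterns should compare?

Detergent releases proteases that could cut Notch1 during the hour of mixing and spinning. To change the comparison, however, they would have to convert a substantial fraction of the protein. At 4°C, with double-strength inhibitors against serine and cysteine proteases and EDTA against metalloproteases, that is unlikely. Lysosomal aspartic proteases escape this cocktail but work poorly near neutral pH.

EDTA has a second effect worth considering, because removing calcium destabilises Notch1's regulatory region and triggers cleavage in living cells. Here the cells are washed in PBS and meet EDTA only during cold lysis. Activation requires a zinc-dependent ADAM protease, which EDTA inhibits, followed by γ-secretase, which these detergents disrupt. Any separation of the Notch1 heterodimer is immaterial, since its subunits separate on a denaturing gel anyway.

The two lines should therefore show cleaved bands at the same positions, around 110–120 kDa, with roughly threefold more signal in the richer line, provided detection is within its linear range. No extra fragments specific to either line are expected. Any full-length precursor, near 300 kDa, need not follow the same ratio.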